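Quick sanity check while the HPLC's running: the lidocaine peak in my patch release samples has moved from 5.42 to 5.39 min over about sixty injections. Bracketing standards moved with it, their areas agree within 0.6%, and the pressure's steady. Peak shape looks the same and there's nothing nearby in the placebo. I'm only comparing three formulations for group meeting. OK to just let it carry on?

Yes, let it carry on. A shift of 0.03 min is about 0.6% over sixty injections, which is ordinary drift from small changes in column temperature or mobile phase. The standards moved with the samples and their areas agree, so your comparison is unaffected.

Just make sure there's enough mobile phase to finish, then quantify against the bracketing standards as usual.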